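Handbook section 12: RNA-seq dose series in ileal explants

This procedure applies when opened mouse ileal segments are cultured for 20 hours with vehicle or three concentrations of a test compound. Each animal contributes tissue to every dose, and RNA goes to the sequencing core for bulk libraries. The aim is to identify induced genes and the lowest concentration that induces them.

1. Match Peyer's patch status across doses, because stronger responses in villi from patch-bearing segments could mimic a dose effect.
2. Save all medium and cold rinses. Villi detach during culture and may contain the only detectable response, which deeper sequencing of the wall cannot recover.
3. Pellet them, starting with 500 × g for five minutes at 4 °C. These settings are unvalidated, so check recovery microscopically.
4. Lyse pellets immediately to protect their RNA.
5. Prepare separate pellet and wall libraries, comparing doses within each, since wall transcripts can swamp induction.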